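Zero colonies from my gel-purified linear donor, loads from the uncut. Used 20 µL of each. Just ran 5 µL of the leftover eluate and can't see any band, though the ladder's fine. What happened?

You most likely lost the DNA during gel purification. A band of 10 ng is usually visible, so your 20 µL probably held under 40 ng.

Check that ethanol was added to the wash buffer, since omitting it strips the column. Other causes are incompletely dissolved gel and poor elution, especially above 10 kb. If the preparative band was faint too, you started with too little.

Digest 20 to 30 µg and check a little on a gel. If you only need it linearized, skip the gel extraction and ethanol precipitate. If the backbone must go, dissolve the slice fully, split it across columns, and elute with 55°C buffer after a five-minute soak, expecting about half back.

Confirm recovery before transfecting, and match linear and uncut by mass rather than volume.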